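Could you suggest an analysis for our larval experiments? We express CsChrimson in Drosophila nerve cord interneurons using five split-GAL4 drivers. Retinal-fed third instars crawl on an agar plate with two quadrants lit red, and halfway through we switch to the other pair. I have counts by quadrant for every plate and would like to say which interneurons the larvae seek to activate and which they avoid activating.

You need one more cross before you can say. Put the empty split-GAL4 driver, with both enhancerless hemidrivers, over your CsChrimson stock. In adult flies, this control can be reproducibly drawn to red light even when empty conventional GAL4 is not. That evidence is limited and may not carry over to larvae, so measure what yours do.

Run fresh plates, alternating controls with the five lines and matching larval age, retinal and light intensity. Score each plate as PI = (larvae in light − larvae in dark) / total, averaged over the two patterns. Then calculate ΔPI = mean line PI − mean control PI, and compare each line with the control, treating plates as replicates and correcting for five comparisons. Reliably negative differences indicate relative avoidance, and reliably positive ones indicate relative approach.

A test against zero would credit the interneurons with any response to the light itself. If controls gather in the light, a line that spreads evenly may be driving avoidance. Until you have the control, your counts describe only where the larvae went.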